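A label earns its reputation for specificity wherever someone happened to check it. Used elsewhere, it may pick out strangers, whose properties are then credited to the intended target.

One genetic tool marks touch-sensing Merkel cells in mouse skin, but in the mouth it can mark mostly other cells. These also respond to pressure, so their signals pass for Merkel cell activity.

Likewise, a standard DNA test sorts Listeria bacteria into types by a few marker genes. Some strains have gained or lost those genes, and are counted under the wrong type however often the test is repeated. Both errors are perfectly reproducible.

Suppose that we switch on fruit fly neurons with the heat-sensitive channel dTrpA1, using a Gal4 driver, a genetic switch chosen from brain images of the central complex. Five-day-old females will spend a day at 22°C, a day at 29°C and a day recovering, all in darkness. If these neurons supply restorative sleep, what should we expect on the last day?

One label defines the cells, and only part of the animal has been inspected. Anything it marks elsewhere will contribute under the target's name. The driver's unexamined territory, its equivalent of the mouth, includes the ventral nerve cord, the fly's counterpart of a spinal cord. We may well see reduced sleep on the last day, as though the need had been met in advance, even if the brain neurons cause no such thing.

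With one such driver, brain neurons induce sleep while the later drop probably comes from the cord. For others, this needs testing. Identifying the marked cells won't suffice, because behaviour pools their effects. Repeat the experiment with and without tsh-Gal80, which blocks the driver in the cord, including parental controls for each. Confirm by imaging that cord labelling disappears and brain labelling stays. Then test each phase separately. If comparable sleep is induced but the drop vanishes, don't call it a homeostatic rebound.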